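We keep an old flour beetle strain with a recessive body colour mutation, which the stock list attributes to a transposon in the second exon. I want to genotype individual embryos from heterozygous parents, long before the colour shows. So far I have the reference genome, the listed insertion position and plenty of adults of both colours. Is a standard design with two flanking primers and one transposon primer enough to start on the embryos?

First amplify across the site in visibly mutant adults. A normal-sized band rules out your design, because homozygotes would resemble heterozygotes even if the junction amplified. Drosophila ebony e^1 can give just such a band despite its annotated exon 2 insertion. The dependable choice there is e^11, with a PCR-visible deletion near 500 bp and no detectable protein despite raised mRNA. Reports are mixed and may not apply to beetles, so let your adults decide. If they fail, use a confirmed allele or a tightly linked polymorphism validated on known genotypes.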